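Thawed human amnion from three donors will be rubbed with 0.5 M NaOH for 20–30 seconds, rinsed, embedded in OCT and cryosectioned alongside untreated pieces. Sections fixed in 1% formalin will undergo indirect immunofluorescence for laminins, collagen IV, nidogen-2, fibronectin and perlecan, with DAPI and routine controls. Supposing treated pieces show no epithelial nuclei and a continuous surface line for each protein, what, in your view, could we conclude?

We could conclude that the brief alkali rub removes the amniotic epithelium while leaving a continuous basement membrane layer containing the proteins tested, in the sampled regions of all three donors.

The untreated pieces show where the epithelial nuclei and basement membrane normally lie, so loss of that row of nuclei is direct evidence of denudation. Any nuclei deeper in the tissue would belong to stromal cells and would not contradict this.

Could the surface line merely be antibody collecting at a tissue edge? Routine negative controls should reveal such nonspecific staining, and the untreated sections confirm the expected location beneath the cells. Fibronectin also occurs in stroma, but laminins, collagen IV, nidogen-2 and perlecan together identify basement membrane convincingly. If rubbing had torn it away, we would expect gaps or missing lines.

The staining establishes presence and continuity at light-microscope resolution, without measuring exactly how much of each protein remains. The design suits that question, and the result would support using this method to prepare denuded amnion.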